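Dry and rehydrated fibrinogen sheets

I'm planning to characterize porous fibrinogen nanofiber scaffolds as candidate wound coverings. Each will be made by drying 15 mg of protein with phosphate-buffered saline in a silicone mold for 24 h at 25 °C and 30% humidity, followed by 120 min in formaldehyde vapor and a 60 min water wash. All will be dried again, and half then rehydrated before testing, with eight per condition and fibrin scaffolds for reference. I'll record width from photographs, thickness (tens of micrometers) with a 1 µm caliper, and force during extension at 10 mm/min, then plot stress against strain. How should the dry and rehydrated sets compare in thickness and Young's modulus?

Drying fibrinogen with salt assembles it into a fibrous network, and formaldehyde crosslinks that network so it survives washing and rewetting. When dry, the protein is glassy, with hydrogen bonds holding its chains in place. The sheet should give a steep stress-strain curve and break at small strain. Water swells the fibers and loosens those contacts, leaving a soft, more extensible network held together by its crosslinks, which also limit the swelling. Such a transition typically lowers the modulus by orders of magnitude.

The caliper could compress these porous sheets, particularly the wet ones. Because stress is force divided by width and thickness, a thickness reading 20% too low would inflate the modulus by 25%, and even halving the thickness would only double it. That is small beside the expected effect of hydration. It also makes the wet sheets look stiffer, so it would narrow the measured gap and could not create it. To erase even a tenfold difference, the caliper would have to flatten the wet sheets to a tenth of their thickness while sparing the dry ones. Compression can hide some of the swelling, so the measured thickness gain is best read as a lower bound, but the stiffness ranking is secure.

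Expect the rehydrated sheets to be somewhat thicker, although the caliper may show only a small difference, and to have a far lower Young's modulus. As a rough estimate, the dry sheets should lie in the tens to hundreds of megapascals and the wet ones around a megapascal or below. That drop, on the order of a hundredfold, should be obvious with eight scaffolds per condition.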